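Biological parts often hold several jobs, so a precise edit can have imprecise consequences. Microbiologists meet this when testing whether a small RNA pairs with a messenger. They mutate the RNA and make a matching repair in its target. But if those bases also serve a second necessary site, one repair restores nothing, and true pairing gets dismissed. The experimenter has counted one broken contact where there are two.

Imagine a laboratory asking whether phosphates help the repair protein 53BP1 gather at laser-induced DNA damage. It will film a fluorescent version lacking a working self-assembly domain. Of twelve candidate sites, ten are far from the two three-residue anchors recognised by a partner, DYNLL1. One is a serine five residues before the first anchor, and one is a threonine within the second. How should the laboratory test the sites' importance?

Here again, some targets lie where another molecule attaches, and changing them risks an uncounted loss. The serine and threonine resemble the shared bases, and DYNLL1 binding is the overlooked contact. Because this version of 53BP1 relies on DYNLL1 to gather, replacing every site would overstate the need for phosphates. Whereas the RNA test needs an extra repair, this one needs restraint.

Avoiding the anchors is not enough. Turning that upstream serine into alanine weakens binding, probably because DYNLL1 grips about eight residues, and the loss adds to that from changing the threonine. The laboratory should preserve each anchor, at least five residues before it and a few after, and convert the ten remaining sites to alanine. It should test the serine and threonine in separate constructs, alone and together, measuring binding as well as recruitment. If both fall, phosphates cannot be credited without further evidence.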